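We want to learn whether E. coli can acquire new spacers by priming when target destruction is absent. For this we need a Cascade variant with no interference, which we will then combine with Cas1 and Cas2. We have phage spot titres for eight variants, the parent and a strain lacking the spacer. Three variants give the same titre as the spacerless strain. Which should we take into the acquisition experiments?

Your conclusion requires absent interference, so consider what each count represents. A plaque records many rounds of infection. Partial defence can presumably lose some of those rounds and leave the plaque count unchanged. A colony requires plasmid establishment in one cell, so partial defence can lower that count directly.

Write transformation efficiency as E = c × q × s, where c is competence, q is plasmid quality and s is the chance of surviving interference. For empty vector, s = 1. Within one batch, c cancels:

I = log10(E_empty/E_target) = log10(q_empty/q_target) − log10(s).

A no-spacer strain measures the quality term. Subtracting its I leaves −log10(s).

Complexes must be present when DNA arrives, so induce before preparing at least three competent batches per strain. Electroporate about 10 ng each of empty, target and seed-mismatched plasmids separately. The parent should score near 2, and the mismatched plasmid should behave like empty vector.

Choose a variant whose corrected confidence interval includes zero and excludes 0.5, a working margin. Even then, describe its interference as undetectable under these conditions.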